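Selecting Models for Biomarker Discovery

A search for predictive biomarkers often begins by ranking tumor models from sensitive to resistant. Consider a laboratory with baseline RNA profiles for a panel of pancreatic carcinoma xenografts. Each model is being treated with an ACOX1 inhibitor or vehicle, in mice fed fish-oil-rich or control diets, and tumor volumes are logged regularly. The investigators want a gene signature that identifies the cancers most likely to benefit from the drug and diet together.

A signature can be no better than the response values used to train it. In animals eating fish oil, ACOX1 inhibition may clear many cancer cells yet leave tumor dimensions unchanged. The space appears to be occupied by fluid and necrosis, with a less certain contribution from stroma. Ranking by volume could therefore place sensitive models among the resistant ones.

Response should be defined in advance by viable cancer burden, with calipers retained for allocation, growth monitoring and welfare limits. Harvest all arms after equal time on treatment. Photograph and weigh the intact tumors, then bisect, drain uniformly and reweigh them, recording the difference as fluid. Fix complete cross-sections, embed them carefully in paraffin and take a minimum of three equally spaced levels. Label pan-keratin, vimentin and nuclei, and locate necrosis on adjoining H&E sections. Models that lose keratin require a human-specific marker.

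Whole-section scanning is essential, because sampling only sound tissue makes depleted tumors resemble untreated ones. With identities concealed and thresholds fixed, accept only keratin-positive cells that have intact nuclei and lie outside necrosis, as debris can remain positive. Remove skin from the analysis and measure vimentin-positive, keratin-negative stroma on its own. For each mouse, calculate:

Burden = (viable cancer-cell area ÷ total tissue area) × drained weight

The denominator includes necrosis and stroma but excludes tears and drained cavities. Report the fraction and weight as well as their product. Within each model, estimate the drug effect on each diet and the diet-by-drug interaction using log burden. These estimates supply the response values for the gene search.

Before training, validate the scoring against hand annotations in all arms and tabulate lost tissue by group, since discarding damaged slides may eliminate strong responders. The masking effect rests on limited evidence, so wherever size and burden rank a model differently, examine whether fluid, necrosis or stroma explains why.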